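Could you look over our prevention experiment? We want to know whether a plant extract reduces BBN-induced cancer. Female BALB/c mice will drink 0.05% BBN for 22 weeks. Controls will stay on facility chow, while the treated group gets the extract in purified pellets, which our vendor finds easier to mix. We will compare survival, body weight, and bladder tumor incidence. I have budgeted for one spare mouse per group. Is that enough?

Most people would add a few spares and score the bladders, but that measures the wrong organ. In chow-fed BALB/c females at this dose, roughly 85–90% of evaluable animals can be expected to have renal pelvic or ureteral carcinoma by 17–20 weeks. Fewer than a fifth will have bladder cancer. Invasive upper tract disease is your most probable source of wasting and death.

First, give both groups the same base diet. Purified feed can alter where tumors arise, so your pellets could make an inert extract look protective. Have the extract milled into your chow, and record the formulation.

Next, bring the endpoint forward to about week 17 and budget for losing perhaps a third early. Watch weight, posture, and urine for blood from the first month.

Finally, take both kidneys, both whole ureters, and the bladder from every animal, including those found dead. Section them regardless of appearance, and compare the groups site by site.

These expectations rest on limited evidence, so run a pilot with your own supplier and feed.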